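A fly physiologist would naturally assume that Gal4, the driver that turns on a transgene in muscle, does nothing itself. Yet it can shrink responses to single packets of transmitter, for unknown reasons. Comparison with wild type blames the transgene, so driver-only larvae are needed.

Similarly, when acid and base are fed into a shallow well to switch a surfactant on and off, the vortices look surfactant-driven. They persist when its precursors are omitted, possibly through buoyancy. In both cases, the means of delivery produces an effect attributed to the cargo.

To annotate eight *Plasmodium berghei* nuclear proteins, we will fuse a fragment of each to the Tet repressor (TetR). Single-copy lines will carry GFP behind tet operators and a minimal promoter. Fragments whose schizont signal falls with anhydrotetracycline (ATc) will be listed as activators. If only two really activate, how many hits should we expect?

Here too, cargo and carrier leave together, so anything the carrier does is counted as the cargo's work.

- The fragment corresponds to the transgene or surfactant.
- TetR corresponds to the driver or feeds.
- ATc, which releases the whole fusion from DNA, corresponds to having neither.

Expect anything up to eight hits, and thus up to six false annotations.

The analogy only raises the question, but it is known that TetR alone can drive this kind of reporter in *P. berghei*. Add a ninth single-copy line expressing just TetR, with locus, promoters and reporter unchanged. Check for comparable protein levels, and measure all lines at the same stage. List a fragment as an activator only if its untreated signal significantly exceeds that line's across independent experiments.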